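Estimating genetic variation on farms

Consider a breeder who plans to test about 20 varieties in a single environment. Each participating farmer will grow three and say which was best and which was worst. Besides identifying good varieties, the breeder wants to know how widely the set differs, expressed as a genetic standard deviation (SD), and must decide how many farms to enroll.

Most people would estimate variety means from the rankings, weight them by precision to obtain their spread, and assume that very distinct varieties need few farms. Yet with limited replication, the resulting SD tends to be too small once the true value approaches twice the residual SD. The order can look excellent all the same. A probable explanation is that the best and worst varieties, being seldom upset, have such uncertain means that they carry hardly any weight.

Size the trial by the expected ratio of genetic to residual SD. Below two, the range expected on farms, allow about 30 replicates per variety. Above two, allow more, sometimes over 100. The number of farms is varieties × replicates ÷ 3.

Whenever the ratio might approach two, simulate the design at least 30 times at each of several true SDs, including generously high ones. Analyze both the ranks and the underlying values, and count failed fits. Proceed if both recover the truth with few failures, and rethink the design and analysis if neither does. If ranks alone perform poorly, enlarge the trial or measure the trait.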